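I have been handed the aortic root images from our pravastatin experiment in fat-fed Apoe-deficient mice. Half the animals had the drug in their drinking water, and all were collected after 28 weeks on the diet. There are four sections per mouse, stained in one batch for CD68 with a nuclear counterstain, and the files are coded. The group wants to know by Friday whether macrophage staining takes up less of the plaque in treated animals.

The usual approach is to divide stained area by plaque area and compare the groups, and its flaw appears when the marker labels a share of macrophages that shifts with treatment. Mac-2 (galectin-3) behaves that way. It misses many macrophages in advanced plaques and fewer after a statin, so a real loss of cells can leave the staining unchanged. With old lesions and pravastatin, Mac-2 slides would have sent me back to the spare sections for a broader marker.

These slides, though, were stained for CD68, which is the marker I would have gone back for. It labels macrophages whether or not they carry galectin-3. That source of bias is absent, and Friday's question needs no extra stain or correction.

I will outline each whole plaque, apply one threshold throughout, and calculate the percentage that is CD68-positive. Then I will average the four sections to get one value per mouse, break the code, and report the difference between groups with its confidence interval.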